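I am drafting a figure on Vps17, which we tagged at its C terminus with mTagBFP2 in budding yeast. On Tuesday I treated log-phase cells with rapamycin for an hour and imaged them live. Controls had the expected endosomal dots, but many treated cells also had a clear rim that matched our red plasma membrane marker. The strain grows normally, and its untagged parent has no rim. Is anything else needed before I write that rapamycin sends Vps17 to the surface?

Make a Vps17-GFP strain and reproduce the rim with it before writing that sentence. Many mTagBFP2 fusions to internal yeast proteins also appear at the plasma membrane, and one construct can do so in one experiment but look normal in the next. Tuesday's difference could therefore be unrelated to rapamycin.

Your parent strain excludes autofluorescence, and your marker locates the rim, but neither tests the fluorophore. Normal growth does not establish correct localization, and switching termini would retain the suspect tag.

Keep the promoter, linker, terminus and copy number identical. On at least three separate days, image both strains side by side with rapamycin and with solvent. Calculate the fraction of cells with rims for each day separately.

Claim relocalization only if the rim reliably follows treatment with GFP too. If it appears only with mTagBFP2, report a probable tag artifact. The evidence for this artifact is qualitative and its cause is unknown, so your rim could still be real. Meanwhile, mention it with this caveat and draw no trafficking conclusion.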